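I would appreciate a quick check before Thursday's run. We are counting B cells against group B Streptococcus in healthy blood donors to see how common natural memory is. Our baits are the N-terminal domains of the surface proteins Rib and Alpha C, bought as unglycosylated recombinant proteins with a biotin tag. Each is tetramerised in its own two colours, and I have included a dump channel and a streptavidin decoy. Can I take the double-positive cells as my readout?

Two-colour gating with a dump and decoy has a blind spot, which is B cells that bind the bait itself through receptors other than their antibody. This organism's sialylated capsules appear to bind Siglecs in that way and warrant an anti-Siglec-9 block. Your baits, however, are unglycosylated proteins and present no sialic acid, so go ahead without it. Titrate the tetramers, gate live B cells negative for dump and decoy, and count those with just the assigned colour pair. Use a tube without tetramers to help set the boundaries.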